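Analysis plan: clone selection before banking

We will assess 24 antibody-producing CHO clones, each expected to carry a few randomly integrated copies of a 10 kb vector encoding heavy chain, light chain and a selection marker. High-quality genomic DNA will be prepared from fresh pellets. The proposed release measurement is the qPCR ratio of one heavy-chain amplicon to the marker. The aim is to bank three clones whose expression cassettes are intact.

Measurement. The heavy-chain ratio cannot register a break in a promoter, the light chain or any other sequence outside its amplicons. We will therefore cover both cassettes, from promoter to polyadenylation signal, with overlapping 1–2 kb amplicons. Each will have a hydrolysis probe and its own standard curve, and each quantity will be divided by the marker quantity.

Calibration. About ten replicates of intact vector in host DNA, plus a known truncated construct, will test a provisional threshold of 0.9. If intact replicates fall below it, we will correct amplification or revise the threshold. The approach is borrowed from cervical HPV testing and may perform differently in CHO cells, so we will compare calls with junction sequencing in both passing and failing clones before using it for release.

Interpretation. A reproducible drop in any one region will count as disruption, and ratios will not be averaged. Marker copies per cell will also be measured, since many intact copies can conceal one damaged copy. High-copy clones will be referred for sequencing. We will bank the three best producers that pass in every region.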